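When does "a little" read as "none"? Antibody staining detects the protein LRRK2 in human immune cells, but can leave normal mouse cells indistinguishable from those lacking the gene. Mice probably just make less, and extra gene copies bring the signal into view.

Similarly, some embryonic neurons ignore stripes of a guidance protein at a concentration that repels their neighbours. Given five times as much, they accumulate on the stripes. Each assay turns a difference of degree into an apparent difference of kind.

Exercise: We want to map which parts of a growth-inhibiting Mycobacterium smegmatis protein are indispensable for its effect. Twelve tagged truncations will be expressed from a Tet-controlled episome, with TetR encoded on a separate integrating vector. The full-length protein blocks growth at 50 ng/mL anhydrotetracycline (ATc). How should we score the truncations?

Solution: Conditions established on a potent example may leave feebler ones below threshold. The full-length protein corresponds to the human cells or repelled neurons. A weakened truncation could look inactive, making a merely helpful region seem essential.

Adding ATc is no dependable cure, because repression can persist despite more inducer or less TetR. Alongside induction, transform every construct into cells with no TetR. Use equal DNA, and confirm normal yields in uninduced TetR cells. Divide colonies per microgram by the empty vector's value in the same host. Expect 0.001 or less for inhibitors and roughly 0.1 to 1 otherwise. Repeat cases near 0.01, and score a truncation as active if either assay reproducibly says so.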